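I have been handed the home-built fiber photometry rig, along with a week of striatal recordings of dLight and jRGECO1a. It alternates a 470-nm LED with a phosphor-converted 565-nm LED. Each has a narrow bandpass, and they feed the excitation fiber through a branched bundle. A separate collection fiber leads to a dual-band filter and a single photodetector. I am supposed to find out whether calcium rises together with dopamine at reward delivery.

First I need to put a 450-nm longpass in the 565-nm arm. That kind of LED also emits near 425 nm, where its bandpass may no longer block, and the bundle has no dichroic to discard violet light. My detector accepts both colors, so any dLight excited this way gets counted as calcium. Using fibers instead of a camera changes none of that.

I was tempted to trust the red samples because dLight hardly absorbs at 565 nm. But a leak would dilute red ΔF/F and could inflate the very coincidence I am looking for. I cannot predict how much, since many sensors respond weakly to ligand under violet light.

So I will compare the full LED spectrum with the filter's blocking range, then measure a dLight-only sample with and without the longpass. If the 565-nm reading falls by more than ordinary transmission loss, the week's recordings need repeating.

Only with clean red samples will I consider F470 − C(red) × F565, calibrating C(red) on red protein at our settings and subtracting before ΔF/F.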